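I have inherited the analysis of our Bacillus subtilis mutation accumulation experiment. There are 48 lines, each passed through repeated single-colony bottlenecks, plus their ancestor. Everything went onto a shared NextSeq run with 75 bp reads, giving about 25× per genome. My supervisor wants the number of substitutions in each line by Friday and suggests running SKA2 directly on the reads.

What matters to me is how often each k-mer is seen. At k=31, that is at most 25 × (75−31+1)/75 = 15, and strict filtering then rejects every k-mer containing a base below Q20. Counts scatter around the reduced mean, so the default minimum of 5 will cut into real sequence. Any site lost from the ancestor is lost from every comparison, and I would simply see reassuringly few mutations.

So I will run `ska cov` on the ancestor and the thinnest libraries, inspect the fits, and locate the valley separating errors from real k-mers. That count becomes `--min-count` in `ska build`. I anticipate about 3, but that expectation comes from longer reads, so my histograms must decide.

Next I will check `ska nk` against the 4.2 Mb genome, reading a deficit as dropout and a surplus as errors or contamination. I will tabulate distances and missing sites at adjacent thresholds too. With so few mutations per line, even an occasional false call matters, so unstable counts get checked by mapping. My summary will give depth, threshold and a likely remaining undercount of around a tenth.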